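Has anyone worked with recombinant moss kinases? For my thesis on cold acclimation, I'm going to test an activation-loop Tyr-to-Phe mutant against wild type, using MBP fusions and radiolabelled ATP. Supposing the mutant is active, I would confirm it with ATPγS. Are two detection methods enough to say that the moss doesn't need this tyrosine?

Spend that effort on a GST version instead. Changing the label still tests the same protein preparation.

The cautionary example is Y182F of Arabidopsis SnRK2.6. With either nucleotide, it is active as an MBP fusion and close to dead as a GST fusion, whereas wild type tolerates both. Whether the tags themselves cause this is unknown. It needn't happen in moss, but it makes checking sensible.

Prepare sequence-confirmed mutant, wild-type and kinase-dead proteins with each tag. Sample equimolar reactions at several early times, put them on a single gel, and do it again with new preps. Subtract the dead control's linear rate from the others, then express mutant as a fraction of its matching wild type. Score self-labelling and substrate labelling separately.

Matching fractions can go into your thesis with the tags stated. A persistent mismatch should be called construct-dependent, with the mutant presumed impaired while you try tag cleavage.

For your claim about the moss itself, complement a knockout using the native promoter, alongside wild type at similar protein levels. Make the claim only once the mutant rescues.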